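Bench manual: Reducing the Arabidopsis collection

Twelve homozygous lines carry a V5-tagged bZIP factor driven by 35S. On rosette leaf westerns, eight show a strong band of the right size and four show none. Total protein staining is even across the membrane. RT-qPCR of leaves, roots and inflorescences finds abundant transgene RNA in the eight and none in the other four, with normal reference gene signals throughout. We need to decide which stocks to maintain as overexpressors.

1. Read each lane alongside its RNA result. An empty lane despite plentiful transcript can reflect breakdown in leaves, and would justify blotting the gene's native tissue and giving living cells MG132. Here the empty lanes belong to lines lacking transcript in every organ tested, so neither test is needed.
2. Retire those four stocks, since they do not express the transgene.
3. Maintain the other eight, which make both RNA and protein.
4. Monitor later generations with ordinary rosette blots, because leaves show this protein whenever its message is present.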